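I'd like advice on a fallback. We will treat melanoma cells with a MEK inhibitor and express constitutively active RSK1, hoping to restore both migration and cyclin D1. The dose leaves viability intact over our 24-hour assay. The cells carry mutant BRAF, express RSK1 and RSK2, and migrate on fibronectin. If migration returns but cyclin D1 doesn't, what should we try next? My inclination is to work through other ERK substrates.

Most people would ask whether the cells are simply dying, but your dose preserves viability. I would focus on the fact that you cut the supply to a whole kinase family and then reconnect a single member. Related kinases often have partly separate clients, so success with one output doesn't mean the construct can stand in for its relatives on another.

In your cells, losing ERK activity shuts down RSK2 along with RSK1. If cyclin D1 needs RSK2, it could stay low, and you would label it RSK-independent without having tested that. ERK does have other routes to cyclin D1, so this is a suspicion, but repeating the rescue or showing phosphorylation of a common RSK substrate won't settle it.

Put divided responsibilities within the family at the top of your list. Start with two distinct pan-RSK inhibitors in the absence of the MEK inhibitor. Next, knock down RSK1 and RSK2 individually, verify selectivity, and measure migration and cyclin D1 in the same experiment, combining the knockdowns if neither acts alone. Test their shared regulator too: because ERK activates them, depleting ERK1 and ERK2 should reproduce the drug's effect.

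If those results agree and cyclin D1 tracks RSK2, try active RSK2 under MEK inhibition. Move to other ERK substrates if verified RSK blockade leaves cyclin D1 untouched, or if supplying both isoforms still cannot restore it.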